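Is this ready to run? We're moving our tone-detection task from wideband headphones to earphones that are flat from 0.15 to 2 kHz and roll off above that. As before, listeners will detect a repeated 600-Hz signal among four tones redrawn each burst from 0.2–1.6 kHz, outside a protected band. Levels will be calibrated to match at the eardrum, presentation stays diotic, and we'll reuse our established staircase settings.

Best answer. Losing bandwidth can matter greatly when it leaves a target surrounded only by close competitors, probably because it becomes harder to single out. Taking a sparse random masker from a broad range down to three octaves around the signal can add roughly 20 dB of masking, much more than density suggests.

For that to happen, though, the distribution of tones must actually change. Yours already run from 0.2 to 1.6 kHz, wholly inside the new earphones' flat region. The bandwidth you are giving up never carried any masker tones, and whatever difficulty your narrow range causes is already built into your settings.

Yes, it's ready. Do the planned calibration, keep the same starting levels and limits, and run as usual.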